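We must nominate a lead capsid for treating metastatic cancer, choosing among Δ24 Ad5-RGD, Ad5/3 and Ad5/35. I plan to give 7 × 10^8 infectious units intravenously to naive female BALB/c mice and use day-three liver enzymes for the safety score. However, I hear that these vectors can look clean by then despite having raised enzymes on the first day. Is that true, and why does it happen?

Yes. Under those conditions all three raise ALT at 12 hours, and enzymes can be normal by the expression peak at 48–72 hours. The leading explanation for part of the rise is that capsids kill Kupffer cells, the resident liver macrophages, with direct effects on hepatocytes as another possible contributor. ALT can rise even when hardly any Kupffer cells die.

Day three still matters. Wild-type and hTERT-driven viruses cause late injury in C57BL/6 mice that depends on viral gene expression in the liver, and a more extensively modified Δ24 vector can cause severe late injury in NSG mice.

Build your safety score this way.

1. Fix humane endpoints and run a small first cohort with all three candidates and vehicle. Laboratories get different late results, so you need your own.
2. Note the physical particles in each dose. Equal infectious units can conceal unequal capsid loads, which could affect the ranking.
3. Look for lethargy, prostration and bluish extremities at 10–30 minutes, and follow the animals for 72 hours.
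4. Sample all groups at about 12 hours and again at 48–72 hours. The first sample catches the rise, though not necessarily its maximum.
5. Compare ALT and AST with vehicle, since ALT alone may not distinguish the candidates. LDH is a reasonable addition, but a normal value does not show that Kupffer cells survived. Flow cytometry at 12 hours is one way to count them.
6. For any candidate with raised late values, add histology and closer monitoring, or lower its dose.

Human adenoviruses replicate poorly in mice, so do not present normal late enzymes as proof of patient safety. Once you have confirmed that the candidates raise enzymes only early, score them on the 12-hour values and retain day three as a safety check.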